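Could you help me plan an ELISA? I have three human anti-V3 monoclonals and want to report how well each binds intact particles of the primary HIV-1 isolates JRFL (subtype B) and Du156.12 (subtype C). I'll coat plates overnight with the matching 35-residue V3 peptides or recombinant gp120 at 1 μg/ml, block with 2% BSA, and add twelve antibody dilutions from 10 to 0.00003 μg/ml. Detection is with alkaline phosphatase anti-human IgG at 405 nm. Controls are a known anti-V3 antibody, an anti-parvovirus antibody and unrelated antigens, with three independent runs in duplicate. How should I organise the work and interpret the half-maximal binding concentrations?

Let's draw what the antibody meets in each case. Antigen-coated ELISA suits soluble proteins and peptides, and it relies on the coated material displaying the epitope as the real target does. On our plate, V3 is a free peptide or a largely exposed loop on monomeric gp120. On a primary isolate's closed envelope trimer, it is tucked beneath V1/V2 and is exposed mainly when the trimer opens, as after CD4 engagement.

Is that difference big enough to matter? Masking would have to be slight, or equal for every antibody and isolate, for even the ranking to carry over. JRFL and Du156.12 are relatively neutralization-resistant viruses, and masking is likely to be substantial. A conventional anti-V3 antibody can bind peptide at nanograms per millilitre yet barely recognize the functional spike. Our controls establish specificity, but cannot reveal this gap.

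So we need particles, which brings a second risk. They also carry uncleaved envelope and other nonfunctional forms with exposed V3. These can account for much of an anti-V3 capture signal, so binding particles need not mean binding functional trimers.

As planned, we will probably get good curves that overstate binding to intact virus. We can keep the ELISA, fit four-parameter curves, and report half-maximal concentrations as apparent binding to peptide or gp120, giving curves without a plateau only a bound. For your actual question, let's add virion capture under appropriate containment, using immobilized antibodies, equal p24 inputs of each pseudovirus, and p24 measurement after washing and lysis. We should include envelope-free particles, the anti-parvovirus antibody and a broadly neutralizing positive control suited to each isolate, and test with and without soluble CD4 to probe masking. We then report particle binding from capture, with neutralization alongside to assess access to functional spikes.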